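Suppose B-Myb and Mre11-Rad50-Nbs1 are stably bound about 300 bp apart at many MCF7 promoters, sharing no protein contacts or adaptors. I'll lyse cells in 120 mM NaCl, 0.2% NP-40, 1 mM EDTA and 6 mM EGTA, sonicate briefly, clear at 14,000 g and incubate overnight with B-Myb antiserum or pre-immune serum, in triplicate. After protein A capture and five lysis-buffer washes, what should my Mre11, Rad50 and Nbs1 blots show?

With no protein contact or adaptor, you might expect B-Myb to come down alone and all three blots to be blank. That requires the DNA between the complexes to be cut, or the proteins to fall off it.

Your protocol favours neither. Brief sonication releases chromatin fragments of roughly several hundred base pairs to a few kilobases, so many will span both sites, and these stay soluble at 14,000 g. EDTA and EGTA chelate the magnesium and calcium that most endogenous nucleases need, protecting the link overnight. Washing in 120 mM NaCl and 0.2% NP-40 is mild enough to leave stably bound proteins in place. The pre-immune serum won't reveal the problem, because it captures no B-Myb and therefore none of the attached DNA.

To identify the bridge, split the lysate and treat one part with Benzonase or DNase I, adding enough magnesium to exceed the chelation, plus calcium for DNase I, and confirm digestion. Treat another part with about 50 µg/mL ethidium bromide, maintained through the washes. In your scenario, the three partner bands should fade or vanish while B-Myb recovery stays the same.

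As written, expect Mre11, Rad50 and Nbs1 all to appear reproducibly in the B-Myb lanes, probably as a small fraction of input, with little or nothing in the pre-immune lanes. It will look like a specific protein interaction, although only DNA connects them.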